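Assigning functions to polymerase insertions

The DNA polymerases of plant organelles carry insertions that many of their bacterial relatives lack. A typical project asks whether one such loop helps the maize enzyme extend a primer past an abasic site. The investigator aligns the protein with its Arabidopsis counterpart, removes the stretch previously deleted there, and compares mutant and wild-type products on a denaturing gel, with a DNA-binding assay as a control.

An inherited deletion may owe its entire effect to one DNA-contacting residue at its edge. Binding can remain normal even when the primer is badly positioned, so that control cannot exclude this explanation.

Locate both endpoints on a DNA-bound structure, or, lacking one, look for conserved arginines and lysines nearby. Then build a deletion confined to the variable interior, an add-back returning only the suspect residue, and an alanine substitution in the complete protein. Compare them across widely spaced enzyme concentrations. When only the original deletion and the substitution are defective, the loop's body is dispensable for the reaction tested.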